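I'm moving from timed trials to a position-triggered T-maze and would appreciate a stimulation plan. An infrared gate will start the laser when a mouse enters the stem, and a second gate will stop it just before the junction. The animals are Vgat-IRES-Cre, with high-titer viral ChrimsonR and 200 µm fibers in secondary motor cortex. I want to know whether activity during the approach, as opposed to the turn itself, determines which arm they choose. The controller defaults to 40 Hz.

Change the controller to 10 Hz. Your gates define an epoch just as a timer would, and the second gate controls only when the light ends. With your preparation, trains faster than 10 Hz leave cortical neurons inhibited beyond that moment. A mouse could therefore enter the junction with its cortex still suppressed, and a disturbed turn would be recorded as an effect on the approach. The extra pulses gain you no local silencing, since suppression of neighboring neurons is already complete at 10 Hz.

Give the virus at least two months. Set 2 ms pulses of 635 nm light, and measure 2 mW at the tip of the patch cable, downstream of any rotary joint. Have the first gate start the train and the second cut it off, and randomly mix lit and unlit runs.

If you later implant the lateral superior colliculus, give it its own setting of 20 Hz, because slower pulses silence it incompletely. For this cortical cohort, run the maze at 10 Hz and compare arm choices between lit and unlit runs.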